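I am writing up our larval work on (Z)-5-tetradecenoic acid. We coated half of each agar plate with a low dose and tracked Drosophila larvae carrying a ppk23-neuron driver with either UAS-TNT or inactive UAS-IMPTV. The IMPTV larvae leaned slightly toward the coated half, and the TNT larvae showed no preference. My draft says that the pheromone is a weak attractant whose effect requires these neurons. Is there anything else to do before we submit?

Repeat the assay with larvae that make no toxin of either kind, because "weak attractant" currently rests on animals that may be impaired. At low pheromone doses, IMPTV expression alone can pull attraction partway toward the silenced level.

Generate the baseline by combining UAS-TNT with the driver's empty landing site. Confirm your dose on a dose-response curve in those larvae, then assay them concurrently with both existing genotypes and driver-only animals, all in one background.

Compute (coated time − uncoated time)/total time per plate. With baseline, IMPTV and TNT means of B, I and T, put Tukey intervals on all three differences.

Should you find B > I > T, give B as normal attraction and describe I as intermediate. Of the total deficit, B − T, assign only I − T to synaptic block, assuming comparable expression. Follow up the remainder, B − I, by testing undriven UAS-IMPTV, and support the neurons' role with a second silencer.

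If you submit now, delete "weak" and state that normal attraction was not measured and may exceed the IMPTV value.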